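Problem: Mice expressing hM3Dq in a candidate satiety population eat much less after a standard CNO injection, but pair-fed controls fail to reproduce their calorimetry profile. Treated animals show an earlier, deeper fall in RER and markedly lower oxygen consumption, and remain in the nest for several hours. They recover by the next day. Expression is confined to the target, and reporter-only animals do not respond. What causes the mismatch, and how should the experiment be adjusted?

The likeliest cause is that the standard dose drives these neurons hard enough to induce a torpor-like state, lowering metabolism and body temperature independently of intake. Pair-feeding cannot reproduce that, and some of the fall in eating and RER may be secondary to it. Accurate expression and normal reporter-only controls cannot exclude this, because it comes from the targeted neurons. Nausea or malaise is the next candidate and can also cause cooling and inactivity. Meal timing may contribute, because pair-fed mice often eat their ration at once, delaying their fall in RER.

Repeat with core temperature telemetry and video, comparing vehicle with 0.03, 0.1, 0.3 and 1 mg/kg CNO in counterbalanced sessions 72 hours apart. Deliver the controls' food in matched portions every 30 to 60 minutes. The quickest discriminating test is CNO versus vehicle with food removed from both, since any remaining difference in oxygen consumption cannot come from intake.

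Base feeding and RER claims on the lowest dose that reduces feeding while preserving hourly energy expenditure, temperature and movement. That may be as little as 0.03 mg/kg, depending on circuit and expression. Also test at about 30°C, which limits cooling. If feeding recovers, hypothermia was probably suppressing it. If it stays low, use conditioned taste aversion and the behavioural satiety sequence to help separate malaise from satiety. Agree a temperature threshold for rewarming beforehand.

If no dose separates the effects, target individual projections, or inhibit the population and ask whether meals get larger. Until then, describe the result as reduced feeding with hypometabolism, because it does not yet establish satiety.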